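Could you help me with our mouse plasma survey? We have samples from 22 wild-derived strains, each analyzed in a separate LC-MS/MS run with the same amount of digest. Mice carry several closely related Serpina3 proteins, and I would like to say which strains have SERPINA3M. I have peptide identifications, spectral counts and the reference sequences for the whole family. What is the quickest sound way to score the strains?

Score coverage and abundance together. Strains lacking the gene may still show several unique peptides, so neither "two means present" nor "only zero means absent" is safe.

Discard peptides shared with relatives. Calculate each strain's coverage of the residues that SERPINA3M's remaining peptides cover anywhere in your survey, and plot it against their mean count. Strong, nearly complete strains are positive, and faint, patchy ones are probably negative. Leave others undecided, and sequence representatives.

If you switch to tandem mass tags, negatives pooled with positives can look fully covered. Use intensities against same-batch known negatives, with independent confirmation.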